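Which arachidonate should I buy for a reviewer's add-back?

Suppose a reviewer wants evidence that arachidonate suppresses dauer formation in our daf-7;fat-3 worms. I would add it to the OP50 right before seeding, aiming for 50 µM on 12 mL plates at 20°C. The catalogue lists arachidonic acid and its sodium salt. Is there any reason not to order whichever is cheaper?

Buy methyl arachidonate instead. Under your conditions it reduces dauers, while the free acid shows no detectable rescue, so you could end up sending the reviewer a false negative. The salt reaches the same equilibrium as the acid in buffer and might fail along with it, though it could spread differently through the lawn.

Make the ester up at 31.9 mg/mL in ethanol, which is 100 mM. Dosing by agar volume, you need 6 µL per plate, stirred into the OP50 at the last moment. Vehicle plates get 6 µL of ethanol. Put 80–100 embryos or L1s on each and count dauers 72 hours later.

Leave cholesterol at 13 µM, because ten times that amount partly rescues on its own. Also run 90 nM Δ7-dafachronic acid to show that the arrest can be overcome. That control tells you nothing about arachidonate uptake, so if the ester disappoints, run a dose series and assay washed worms for the lipid or its products. Build your reply around the ester experiment.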